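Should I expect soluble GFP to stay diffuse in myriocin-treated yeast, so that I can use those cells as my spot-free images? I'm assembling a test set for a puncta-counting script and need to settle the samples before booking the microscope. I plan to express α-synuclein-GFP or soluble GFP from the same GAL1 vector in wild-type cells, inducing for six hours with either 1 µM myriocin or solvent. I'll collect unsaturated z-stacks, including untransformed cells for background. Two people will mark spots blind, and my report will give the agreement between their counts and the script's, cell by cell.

Soluble GFP will probably stay mostly diffuse, although I would not promise that for every cell. Myriocin inhibits sphingolipid synthesis, and six hours of it can disturb growth, trafficking and vacuole shape. GFP lacks the membrane affinity of α-synuclein, but a stressed cell could contain an occasional real focus, or a pocket of cytoplasm squeezed between vacuoles that looks like one.

Whether that matters depends on what your comparison records. The script counts local concentrations of brightness, your two readers mark what they see as spots in the same stacks, and you take agreement to mean that the script counts as a person would. Calling a sample spot-free because of its construct and treatment would add an untested biological assumption. Your report never needs that assumption, because each cell gets its reference count from the readers. If a myriocin-treated GFP cell has two spots and the script finds both, that is a success. If the readers see none and the script finds two, you have caught a false positive.

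Could you end up with too few empty cells to test for false positives? That is unlikely, since you are also imaging soluble GFP with solvent, which should supply plenty of bright, diffuse cells whatever the drug does. The untransformed cells show what autofluorescence and noise contribute. Myriocin might also change expression or the number of α-synuclein foci, but you are drawing no conclusion about its effects, and variation in brightness and count makes a more useful test set.

The remaining step is trusting the human counts. Blinding keeps the readers from marking zero simply because they expect it, having two reveals how ambiguous the spots are, and unsaturated z-stacks keep foci from being lost to clipping or lying outside a single focal plane. A preliminary check of GFP in myriocin would therefore change neither your samples nor your analysis.

Book the microscope with the samples you have listed. Your spot-free images will be the cells that the readers score as zero, whichever culture they came from.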